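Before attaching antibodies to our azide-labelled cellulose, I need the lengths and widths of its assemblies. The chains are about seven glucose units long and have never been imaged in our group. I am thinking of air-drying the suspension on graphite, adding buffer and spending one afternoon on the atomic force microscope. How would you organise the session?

Begin on freshly cleaved mica. Short p-nitrophenyl-labelled cellulose gives measurable sheets there after drying and rehydration, but badly tracked round features on graphite. Both are about 4 nm high. Your label might behave differently, but if it does the same, believable heights would disguise faulty widths.

Prepare your batch on both supports, alongside graphite given only water. Process them alike and rescan several fields using one probe. Don't count round features as cellulose if the blank has them too. Use either support if sheets match. If only mica gives stable sheets, adopt it and report mica-bound, dried and rehydrated dimensions.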